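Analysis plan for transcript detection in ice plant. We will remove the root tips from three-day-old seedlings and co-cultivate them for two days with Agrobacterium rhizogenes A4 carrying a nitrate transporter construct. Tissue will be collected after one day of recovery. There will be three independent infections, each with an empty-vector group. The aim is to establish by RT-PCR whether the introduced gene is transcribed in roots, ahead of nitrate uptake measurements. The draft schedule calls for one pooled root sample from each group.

Harvest the roots as scheduled. Root sampling risks false negatives when young ice plant seedlings are infected with A. tumefaciens EHA105, which expresses mainly in cotyledons even after the root has been cut. This experiment uses A. rhizogenes A4, which gives expression in the roots of nearly all seedlings of this age shortly after co-cultivation. The organ of interest is therefore also a suitable organ to sample.

We will cut, blot and immediately freeze the roots after the recovery day. Collection will not be postponed, since most seedlings lose detectable expression within about a week. Seedlings per pool will equal the target mass divided by the mass of one root, with the total below column capacity. RNA will be treated with DNase, and each run will include a plant reference transcript, no-RT reactions and a plasmid control.

An infection will count as positive when its root cDNA gives the expected product and its no-RT and empty-vector reactions do not. Evidence for A4 is limited, and a few seedlings stained for intron-containing GUS can confirm it.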